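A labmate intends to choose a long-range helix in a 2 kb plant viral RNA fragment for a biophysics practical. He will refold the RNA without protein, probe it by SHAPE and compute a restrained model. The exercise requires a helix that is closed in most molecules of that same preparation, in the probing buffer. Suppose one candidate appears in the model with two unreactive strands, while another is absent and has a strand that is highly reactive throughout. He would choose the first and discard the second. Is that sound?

A hasty review would wrongly fault him for discarding the reactive candidate. That objection belongs to searches for biological function. In refolded, protein-free plant viral RNA, SHAPE-directed models miss some functional long-range pairings, partly because those pairings are largely unformed in the sample. A reactive strand is therefore poor grounds for denying that a contact matters to the virus.

His exercise, however, requires a helix that is closed in most molecules of the very preparation he probes. A population average is the right evidence for that requirement. A strand that is highly reactive along its length argues directly against a predominantly closed helix. The second candidate might form after a different folding history, with proteins bound or for brief moments, but none of these would make it suitable for the practical.

The first candidate has the ordinary support one wants, with low reactivity on both sides and a place in the restrained model. He should run the SHAPE-directed fold as planned, discard the reactive candidate and build the exercise around the first helix.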